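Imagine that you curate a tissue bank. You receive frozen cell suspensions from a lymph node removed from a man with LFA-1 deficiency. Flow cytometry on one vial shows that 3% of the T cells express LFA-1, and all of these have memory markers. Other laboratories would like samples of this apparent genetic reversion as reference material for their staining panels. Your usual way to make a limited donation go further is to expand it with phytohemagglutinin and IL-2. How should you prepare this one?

Your most important decision is to keep most of those vials uncultured, because an expanded line will probably lack the very cells people are asking for. Revertant memory T cells in this disease can fail to divide with phytohemagglutinin or CD3/CD28, while deficient T cells respond normally. Surviving in a patient does not prove that a cell can grow in a flask.

Let us put numbers on it. Call the starting fraction f, the net fold expansion of revertants R, and that of deficient cells D. The final fraction is fR / (fR + (1 − f)D). With f at 0.03, R at one and D at one hundred, you would be shipping material that is about 0.03% positive. Any death among the revertants lowers that further.

So first, characterize the uncultured suspension. Measure positives within naive and memory subsets, and include CD4, CD8 and γδ markers, since the lineage varies between patients.

Second, sort positive and negative cells and sequence them directly. Look for a return to the normal sequence and for second changes that restore the reading frame.

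Third, reserve original vials for assays that need few cells. Do not promise anyone a line grown from sorted positives, since removing their neighbors cannot be expected to make them divide.

Fourth, test growth on a small scale. What we know comes from the blood of few patients, and lymph node cells could differ. Label an aliquot with division dye, stimulate it, and gate positives and negatives separately, comparing matching memory subsets and a healthy donor. Divide final counts by starting counts to estimate R and D.

Fifth, restain any line you make, collecting enough events to separate rare positives from background. A negative line is useful deficient material, but it does not overturn the donor's mosaicism.

Finally, if your users need an expandable positive reference, correct the mutation in that deficient line and label it as engineered.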